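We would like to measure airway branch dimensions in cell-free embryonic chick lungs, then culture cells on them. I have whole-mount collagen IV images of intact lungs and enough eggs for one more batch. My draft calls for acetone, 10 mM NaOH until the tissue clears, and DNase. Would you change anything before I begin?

Most people would first weaken or shorten the alkali treatment. Yet immature matrix may be unable to stand without cells, however gently they leave, so reinforce it beforehand.

Straight after dissection, rock the lungs in fresh 5 mM EDC, a carbodiimide crosslinker, in 0.1 M MES at pH 4.7. Allow 5 minutes at room temperature, rinse well, and follow your draft.

This preserves architecture and permits reseeding in mouse pancreas, but lung needs its own validation. Include uncrosslinked controls, and choose the mildest exposure that keeps airways open while letting cells wash out.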